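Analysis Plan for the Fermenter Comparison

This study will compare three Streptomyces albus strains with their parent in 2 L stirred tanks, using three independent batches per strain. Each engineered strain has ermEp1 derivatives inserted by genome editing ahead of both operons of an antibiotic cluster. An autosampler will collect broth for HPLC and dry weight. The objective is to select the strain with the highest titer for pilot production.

The primary outcome will be each strain's maximum titer. A shared endpoint could favor the parent, because these promoters can delay production by roughly 12 h and prolong it by days. As that expectation has limited support, we will bracket onset between each batch's last negative and first positive samples. Sampling will occur every 3 h from 12 to 30 h and otherwise every 12 h, through at least 96 h and until titers plateau. Promoter timing, strength and balance between operons will be estimated separately from matched reporter cultures and checked against cluster RNA.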